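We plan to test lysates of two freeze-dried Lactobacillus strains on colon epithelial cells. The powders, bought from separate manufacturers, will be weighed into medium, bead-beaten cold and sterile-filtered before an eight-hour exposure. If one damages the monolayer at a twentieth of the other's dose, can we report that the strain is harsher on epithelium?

Strain and manufacturer change together here, and unlisted production differences can masquerade as biological ones. In flour analysis, two enzyme lots with identical labelled activity can give very different values for digestion-resistant starch, for reasons still unproven.

Your powders may carry spent broth or drying additives, which would dissolve and pass through the filter. Their harm would be blamed on the strain.

In dried microalgae, washing before disruption can remove much of the apparent toxicity, possibly by removing growth salts. I can only suspect this for bacteria, so check before reporting. Wash each powder twice, gently, at 10% w/v in isotonic medium, restore the volume, then beat it. Titrate against unwashed lysate and the saved washes, measuring protein to detect leakage. If the washes are toxic and the gap closes, removable material explains your ranking.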